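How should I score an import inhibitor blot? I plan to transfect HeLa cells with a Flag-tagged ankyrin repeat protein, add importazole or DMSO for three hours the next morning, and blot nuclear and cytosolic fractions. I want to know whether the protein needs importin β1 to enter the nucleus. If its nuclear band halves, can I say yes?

Most people would compare nuclear bands alone, but this treatment can weaken the cytosolic band too, even while import is impaired. Run a non-nuclear Flag protein in parallel. Results differ between labs and that control may not track your protein, so blot both in whole lysate. If your total rises or diverges from the control's, normalize to your own total and confirm by imaging. If both totals drop alike, say yes only when your protein reproducibly loses proportionally more nuclear than cytosolic signal, with no similar nuclear loss in the control.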